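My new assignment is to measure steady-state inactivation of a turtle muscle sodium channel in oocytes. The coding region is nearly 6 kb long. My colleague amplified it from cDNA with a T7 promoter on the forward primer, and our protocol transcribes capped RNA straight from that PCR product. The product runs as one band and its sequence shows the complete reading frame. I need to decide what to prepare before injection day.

Long sodium channel genes make me think of rearrangement during growth in E. coli. When that happens, ordinary codon optimization may not cure it, and I would consider resynthesis with maximally different synonymous codons. But this template goes from PCR directly into transcription. It never enters bacteria, so they have no chance to select deletions, and recoding would solve nothing. I will keep the native sequence, transcribe and polyadenylate the RNA, check its length on a gel, and inject it. Then I will run the usual prepulse protocol with water-injected controls.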